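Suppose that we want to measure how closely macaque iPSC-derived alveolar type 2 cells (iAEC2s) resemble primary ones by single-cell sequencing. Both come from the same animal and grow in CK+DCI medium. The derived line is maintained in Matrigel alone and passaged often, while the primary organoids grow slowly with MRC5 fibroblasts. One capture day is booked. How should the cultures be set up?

Genetic background is the usual worry, but a single animal supplies both populations.

What matters more is that they thrive under different regimes. Imposing either regime on both would measure tolerance of that regime along with the quality of interest. In eggplant, some genotypes make only shapeless callus from anthers on the standard medium, yet make embryos on another.

The tempting standard here is three weeks with fibroblasts, which could make the derived cells seem a poorer likeness than they are. Human iAEC2s grown with MRC5 lose SFTPC within a week, and some become KRT17-positive transitional cells. This rests on one human line, so macaque cells need their own check.

Run a one-week pilot with and without MRC5, measuring SFTPC and KRT17, and time each population's growth separately. Use feeder-free iAEC2s as the benchmark, leave the primary cells their fibroblasts, and stagger plating to reach similar confluence on the booked day. Begin from the human timings, 21 days ahead for primary cells and 7 for iAEC2s, and adjust them to the measured growth.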